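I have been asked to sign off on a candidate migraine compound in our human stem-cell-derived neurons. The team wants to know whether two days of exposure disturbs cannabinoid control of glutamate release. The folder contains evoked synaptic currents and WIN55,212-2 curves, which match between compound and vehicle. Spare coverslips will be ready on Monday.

I can't clear CB1 yet. WIN's high efficacy can preserve its whole curve despite badly impaired endocannabinoid signaling, probably through receptor reserve. On Monday I'll run endogenous 2-AG (0.1–10 µM) and the partial agonist THC (0.01–1 µM), stimulating at 0.1 Hz so that THC's effect isn't weakened. I'll compare EC50s and maximal inhibition against vehicle. If both drugs lose effect, I'll report reduced CB1 function regardless of WIN. Reports of this dissociation are mixed, so I need to check it in these cells myself.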